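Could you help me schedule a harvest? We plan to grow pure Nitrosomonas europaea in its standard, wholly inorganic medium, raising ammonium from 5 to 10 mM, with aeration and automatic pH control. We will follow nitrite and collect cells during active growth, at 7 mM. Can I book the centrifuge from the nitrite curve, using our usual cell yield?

Most people would worry about acidification, but your pH control handles that. More fuel with everything else unchanged also suggests that a supplement might fall short, much as Erwinia bacteria on plain agar fail to repel fly larvae, probably for lack of nutrients. In the archaeon Nitrososphaera viennensis, raising ammonium without raising pyruvate can leave cell numbers flat while nitrite climbs, probably because this peroxide scavenger gets used up.

That problem requires a dependence on added scavenger. Your bacterium has its own catalase and grows in mineral medium at well above 10 mM ammonium, so there is no pyruvate supply to exhaust.

Schedule as usual. Plot log nitrite against time, project the straight portion to 7 mM, book that slot, and estimate the harvest from your normal yield.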